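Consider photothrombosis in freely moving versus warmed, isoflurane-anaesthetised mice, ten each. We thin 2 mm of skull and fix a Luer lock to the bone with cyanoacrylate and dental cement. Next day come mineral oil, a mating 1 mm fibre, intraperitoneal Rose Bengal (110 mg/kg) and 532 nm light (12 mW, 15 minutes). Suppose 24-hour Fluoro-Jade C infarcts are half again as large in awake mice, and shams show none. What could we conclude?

Let's first ask whether movement could enlarge the illuminated patch. At constant depth, half again as much volume needs a lesion about 22% wider, so the beam would have to wander by roughly a few tenths of a millimetre. A locked connector cemented to bone moves with the skull, and rotation of a centred round fibre changes little. We would need substantial looseness across much of the awake group, which is unlikely.

Next we can walk through the other materials. Drilling, cyanoacrylate and curing cement can heat or irritate tissue, but both groups receive them a day earlier. Mineral oil improves optical coupling and should not loosen cured cement during the exposure. Losing oil through movement would tend to reduce light delivery. The clean shams, provided they received surgery and light, also argue against appreciable injury from these steps.

That leaves isoflurane, which does more than hold a mouse still. It lowers neuronal activity and metabolic demand, dilates cerebral vessels and alters blood pressure. It may also change how quickly intraperitoneal Rose Bengal reaches the circulation. Warming largely removes hypothermia as an explanation, but these other effects could plausibly be large enough to matter. They are routes by which anaesthesia changes the lesion, so they limit our claim about mechanism while leaving the comparison valid.

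We can conclude that, under this protocol, isoflurane anaesthesia yields 24-hour infarcts about one third smaller than those in awake mice, and that fibre movement is an unlikely explanation. We cannot yet say whether it protects neurons from an equal insult or reduces the initial occlusion. Separating those would require comparing circulating dye and early loss of blood flow.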